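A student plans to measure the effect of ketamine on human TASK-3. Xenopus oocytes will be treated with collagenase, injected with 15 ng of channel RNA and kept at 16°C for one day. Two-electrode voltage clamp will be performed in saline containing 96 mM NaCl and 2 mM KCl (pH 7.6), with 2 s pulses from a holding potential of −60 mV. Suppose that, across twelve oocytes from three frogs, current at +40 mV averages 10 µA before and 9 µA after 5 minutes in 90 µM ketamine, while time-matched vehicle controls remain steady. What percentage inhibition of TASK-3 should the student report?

Two-electrode voltage clamp measures all current crossing the oocyte membrane, so the 10 µA includes TASK-3, native channels and any leak from injection or impalement. The question is how much would remain without TASK-3. A healthy uninjected oocyte typically passes roughly 0.1 to 0.5 µA at +40 mV, and a leaky one reveals itself through a depolarised resting potential and substantial inward holding current. An oocyte dominated by TASK-3 should instead rest near the potassium equilibrium potential, roughly −90 to −100 mV in 2 mM potassium. One day is ordinarily enough for 15 ng of this RNA to give microampere currents, and pH 7.6 leaves the channel largely free of proton inhibition.

Background could matter in two ways. If it is insensitive to ketamine, it dilutes the effect, but subtracting even 0.5 µA only changes the result from 1/10 to 1/9.5, or 10.5%. Half the total would have to be background to double the estimate. Alternatively, ketamine might block the background itself, but explaining a 1 µA fall would require complete block of an unusually large native current across oocytes from three frogs. That is unlikely, and a few uninjected oocytes exposed to the drug would confirm it.

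A fall this small could also come from rundown or a solution-change artefact, but the steady time-matched vehicle controls argue against both. Acidification by ketamine hydrochloride would inhibit TASK-3, but 90 µM is too little to shift normally buffered saline appreciably.

The student should report about 10% inhibition, calculated as (10 − 9)/10, at +40 mV after 5 minutes in 90 µM ketamine. The final figure should be the mean of each oocyte's own percentage change. This is a weak effect at that concentration and does not establish an IC50.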